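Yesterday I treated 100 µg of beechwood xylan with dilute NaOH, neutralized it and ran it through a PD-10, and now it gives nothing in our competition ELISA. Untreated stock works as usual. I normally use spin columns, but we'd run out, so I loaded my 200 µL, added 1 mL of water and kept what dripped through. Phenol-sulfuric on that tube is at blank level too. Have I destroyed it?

Probably not. A PD-10 has a void volume of about 2.5 mL and you collected only 1.2 mL, so the xylan should still be inside.

1. If you kept the column, add 5 mL of water and collect 0.5 mL fractions. Expect xylan after roughly another 1.3 to 3 mL.
2. Locate it by phenol-sulfuric on small aliquots, then pool and allow for dilution in the ELISA.
3. If the column is gone, repeat the treatment, load in 2.5 mL, discard that flow-through and collect with 3.5 mL of water.

If you recover sugar but no inhibition, your antibody may need acetyl groups, which alkali removes. Run untreated xylan through a column too, to check recovery.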